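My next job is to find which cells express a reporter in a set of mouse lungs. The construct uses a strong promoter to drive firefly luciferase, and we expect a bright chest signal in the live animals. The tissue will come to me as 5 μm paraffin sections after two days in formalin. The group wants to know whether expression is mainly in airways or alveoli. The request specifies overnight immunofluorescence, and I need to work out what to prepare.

A quick picture of an unstained slide would give me the wrong answer here. I could mistake darkness for absent expression, or glowing elastic fibres and red cells for the reporter.

When would such a picture be worth taking? Strongly expressed fluorescent proteins such as TagGFP2 and mScarlet can remain visible in paraffin lung sections, and going straight to antibodies can then waste a night. Even that varies from lab to lab, so I would check it against a stained neighbour.

But this construct encodes luciferase. Its light comes from an enzyme reaction with luciferin, and it has no native reporter fluorescence for me to preserve. Neither the strong promoter nor the bright chest signal changes that.

I therefore need an anti-luciferase antibody suitable for paraffin tissue, its recommended retrieval, and a reporter-negative lung to show background. I will dewax, rehydrate, retrieve, block and incubate overnight, then add the fluorescent secondary and DAPI. I will image sample and control identically and assign the stained cells to airways or alveoli, just as requested.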